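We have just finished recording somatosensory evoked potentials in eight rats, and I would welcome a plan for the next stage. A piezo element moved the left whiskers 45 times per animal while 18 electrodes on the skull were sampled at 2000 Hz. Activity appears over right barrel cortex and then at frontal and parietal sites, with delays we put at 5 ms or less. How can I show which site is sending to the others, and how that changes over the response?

The main decision is to estimate connectivity within individual sweeps and only then take the mean. The General Linear Kalman Filter will accept all 45 sweeps in a single model, which looks economical. However, with many lags and constants near 0.02, that model can track noise so readily that barrel cortex no longer stands out. Its goodness of fit may remain excellent throughout.

First, retain the full sampling rate and choose ten lags, because 0.005 s × 2000 Hz = 10. If order criteria disagree, favor a little extra.

Next, set the constants governing coefficient drift and noise covariance updating to 0.02, and pass the filter through each sweep independently.

For every sweep, calculate A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs), with A_r the coefficient matrix at lag r and Fs the sampling rate. The influence of j on k is the squared partial directed coherence, |A_kj|² / Σ_m |A_km|². Take its mean over sweeps and your chosen band, which damps the chance connections. Summing over all other receiving sites gives each electrode's outflow.

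Then use the anatomy as your test. In each rat, measure how far barrel cortex's peak outflow exceeds that of the strongest other site at that moment. Resample the rats to obtain a 95% bootstrap interval, which should lie wholly above zero. See whether frontal and parietal targets receive more than control sites at matching distances. Check latency against the evoked potential too, expecting the connectivity peak to run somewhat late.

Should that lag be unacceptable, fit jointly after antialiased downsampling to 500 Hz, with three lags and constants between 0.02 and 0.05. You may lose the fastest exchanges.

Finally, repeat the main analysis with orders of 9 to 12 and constants up to 0.05. Support for these exact values is narrow, so report what stays stable.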